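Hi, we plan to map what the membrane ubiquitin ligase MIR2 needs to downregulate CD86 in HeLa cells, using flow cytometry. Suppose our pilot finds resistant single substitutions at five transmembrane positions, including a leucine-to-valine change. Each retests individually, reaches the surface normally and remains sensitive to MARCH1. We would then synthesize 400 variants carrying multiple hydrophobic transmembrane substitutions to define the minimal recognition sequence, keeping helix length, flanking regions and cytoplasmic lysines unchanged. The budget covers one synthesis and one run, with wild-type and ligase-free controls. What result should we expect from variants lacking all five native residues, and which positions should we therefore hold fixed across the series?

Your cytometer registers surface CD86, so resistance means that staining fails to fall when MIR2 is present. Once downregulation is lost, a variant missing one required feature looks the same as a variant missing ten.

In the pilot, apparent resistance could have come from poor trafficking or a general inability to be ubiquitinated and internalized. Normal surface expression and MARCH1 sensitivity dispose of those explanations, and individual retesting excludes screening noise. But is each mutant resistant because of the side chain it lost, or the one it gained? None of those controls separates the two. MIR2 might recognize a flanking region and need only a compatible helix beside it, which a new residue could spoil by changing its packing or self-association. Even leucine to valine introduces a beta branch. If the five residues are essential contacts, variants lacking them should resist. If the substitutions merely interfere, a helix lacking all five could be fully sensitive. The pilot cannot tell you which to expect.

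Fixing the five would risk hundreds of sensitive variants that seem to confirm a motif MIR2 never needed. Hold none fixed across the series. Include whole-segment replacements with polyvaline and polyleucine, so that each tests native residues the other happens to retain, and confirm that they reach the surface. Spend the remaining variants adding native residues back to those scaffolds. A sensitive featureless helix would show that the replaced side chains are dispensable. If both resist, a sequence requirement gains support, and the add-backs can help locate it in the same run.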